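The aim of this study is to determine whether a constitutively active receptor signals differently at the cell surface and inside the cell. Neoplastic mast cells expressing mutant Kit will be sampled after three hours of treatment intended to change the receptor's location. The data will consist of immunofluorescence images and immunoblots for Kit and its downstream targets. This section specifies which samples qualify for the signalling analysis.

Clathrin inhibition alone will not count as retention, because Kit can be rerouted through filipin-sensitive uptake and degraded within this period. Reduced signalling could then simply reflect less receptor. We will therefore apply 50 µM Pitstop 2 and 1 µg/mL filipin simultaneously. Samples will qualify only if Kit is visible at the plasma membrane and the ratio of mature Kit (about 160 kDa) to loading control is comparable to vehicle. As findings elsewhere are inconsistent, we will first verify depletion and rescue using vehicle, each inhibitor separately and the combination.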